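A sample that has not been stabilised can become something else while it waits. Chitin fragments applied to Medicago roots are cut by the roots' enzymes within minutes. The cells meet shorter, weaker fragments than the experimenter supplied, and so appear less sensitive than they really are.

Likewise, residues of the drug metronidazole dwindle in eggs over weeks of refrigeration, although nobody knows how. A late analysis may then clear an egg that was contaminated when laid. In both cases, composition at one moment is mistaken for composition at another.

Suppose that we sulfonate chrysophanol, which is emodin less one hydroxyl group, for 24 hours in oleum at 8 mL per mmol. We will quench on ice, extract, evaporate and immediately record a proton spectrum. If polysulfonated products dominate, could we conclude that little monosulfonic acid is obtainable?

This too treats one moment as final. Like the long chitin or the drug, the polysulfonated products may disappear, since sulfonation of activated rings is reversible and the crude retains acid and moisture. Here, however, the loss would be welcome, and the spectrum too pessimistic.

Emodin's di- and trisulfonic acids converge completely on one monosulfonic acid within about three hours in acetonitrile/hexane at room temperature, presumably by hydrolysis. For chrysophanol this is only a suspicion. Stir the whole crude that way with an internal standard, sampling every phase at one and three hours, and longer if needed. Convergence should show as growth of one monosulfonic acid. Purify when it levels off, or sooner if chrysophanol begins to reappear.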